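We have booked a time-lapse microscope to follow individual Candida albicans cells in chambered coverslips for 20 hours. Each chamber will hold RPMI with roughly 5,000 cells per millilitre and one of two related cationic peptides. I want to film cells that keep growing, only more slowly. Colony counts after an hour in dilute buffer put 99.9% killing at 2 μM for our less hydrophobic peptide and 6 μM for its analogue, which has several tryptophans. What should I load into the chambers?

The natural first try is to allow tenfold for the salts in RPMI and load 20 and 60 μM. That could give you a useful film of the first peptide and 20 hours of arrested cells with the second. Related peptides can differ greatly in salt tolerance. For a tolerant one, your sparse inoculum, long exposure and milder endpoint can offset the whole penalty, putting the dose you want below its buffer killing concentration. I would proceed as follows.

1. Repeat the killing assay in phosphate-buffered saline. The tryptophans suggest that the analogue will stay active, but that association is only correlational. If you have access to circular dichroism, increasing helicity with salt would add support.

2. Give each peptide its own pilot, covering about 0.4 to 100 μM in twofold steps. Use RPMI, 5,000 cells per millilitre and 20 hours, preferably in the same chambers. Measure XTT reduction to locate the IC90, the concentration that removes 90% of metabolic activity.

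3. Load a quarter to a half of each IC90, moving down the curve if too little growth remains to follow. Do not be surprised if the weaker peptide in buffer is now much the stronger.

4. If the booking leaves no time for a pilot, load the likely tolerant analogue at a quarter to a half of its buffer value, or 1.5 to 3 μM. Load the other at 8 to 15 times its value, or 16 to 30 μM. Little evidence supports these ranges, so bracket them in spare chambers.

5. Incubate a dilution plate during filming. Analyse only doses at which cells grew substantially, lagged behind untreated controls and mostly excluded a membrane-impermeant dye.

Titrate again if you later film crowded chambers, biofilms or cells in plasma, because these doses will not transfer.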